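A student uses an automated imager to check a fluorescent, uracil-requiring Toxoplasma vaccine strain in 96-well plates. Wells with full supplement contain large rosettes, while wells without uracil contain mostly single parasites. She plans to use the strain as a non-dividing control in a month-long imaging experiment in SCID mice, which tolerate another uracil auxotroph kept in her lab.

**What do her images leave unanswered?**

They cannot show whether traces of host uracil could support division without reversion, which could kill immunodeficient mice.

**What should her next plate contain?**

It should hold both strains, washed, at zero uracil and twofold steps from 0.25 to 512 µM. At 32 hours, she should find where mean parasites per vacuole first exceeds each zero control.

**Which result should change her plan?**

Growth at low micromolar concentrations, or far below the tolerated strain's threshold, favors switching strains. No cutoff is validated, so she still needs a mouse pilot.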